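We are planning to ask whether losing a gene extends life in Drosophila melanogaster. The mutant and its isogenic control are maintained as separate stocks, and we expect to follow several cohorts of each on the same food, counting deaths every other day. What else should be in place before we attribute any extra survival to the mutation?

Establish that your control is healthy. Stocks with matching genes can harbor different microbes, and an infection that shortens the control's life gives the mutant a false advantage in cohort after cohort. Nora virus is the leading suspect, though it may only travel with the harmful agent.

Age flies from each stock for more than three weeks under assay conditions, then test pools for Nora by RT-qPCR with a positive control and a host reference gene. Also compare your control with a second wild type and with healthy medians of about 70–90 days, allowing for strain and rearing.

If either stock is positive, bleach embryos of both, which restores the lost lifespan. Try the same if a negative control dies unusually early. Use 3% bleach for 3 minutes, followed by two 1-minute rinses in distilled water, and let microbes return from the food. Keep these lines apart, retest each cohort, and assay bleached and unbleached flies together.

If both stocks are negative and the control lives normally, go ahead with your original design.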